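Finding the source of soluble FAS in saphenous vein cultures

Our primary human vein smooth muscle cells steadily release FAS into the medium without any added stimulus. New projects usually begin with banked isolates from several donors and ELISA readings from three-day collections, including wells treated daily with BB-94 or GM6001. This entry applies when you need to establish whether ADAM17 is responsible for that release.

1. Schedule stable knockdown whatever the drug wells show. Even 10 µM BB-94 or 50 µM GM6001, renewed daily, can spare most ADAM17-dependent release over days. The cause is unknown and the evidence is limited, so compare both approaches in your isolates.
2. Transduce with two independent lentiviral ADAM17 shRNAs, because siRNA may wear off. Include non-targeting, empty-vector and untransduced cells to reveal handling effects.
3. Allow 48 hours each for expression, puromycin selection and recovery. Set the dose by kill curve, since sensitivity varies.
4. Collect for 72 hours, blotting at the start and finish to show that depletion lasted.
5. Assay the medium, because cellular FAS may not change. Normalize to cell count and compute 1 − (knockdown ÷ non-targeting), using at least three biological replicates and two isolates.
6. Overexpress TIMP-1, TIMP-2 and TIMP-3 individually against empty adenovirus. Inhibition confined to TIMP-3 fits ADAM17. Titrate the vector and monitor caspase-3, because TIMP-3 can kill these cells.
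7. Accept dependence, though not direct cleavage, if both shRNAs lower release. Reject a major role only when depletion is strong and the confidence interval excludes a meaningful reduction.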